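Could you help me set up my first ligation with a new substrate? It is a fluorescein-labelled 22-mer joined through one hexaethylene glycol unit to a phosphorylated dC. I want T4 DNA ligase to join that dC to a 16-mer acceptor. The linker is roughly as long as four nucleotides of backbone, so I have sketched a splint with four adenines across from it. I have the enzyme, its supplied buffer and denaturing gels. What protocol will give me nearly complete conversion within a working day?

Change the splint to have two unpaired thymidines across from the linker. This matters most, since four adenines would probably leave the majority of your substrate unligated after six hours.

1. Match the spacer to the linker's typical span. A flexible chain is rarely stretched straight, so multiply its extended phosphate-to-phosphate length, 24.5 Å, by 0.79 to get about 19 Å. For n stacked bases, with m = n + 1, the span in ångströms is d = √[(3.3m)² + (20 sin(17.3° × m))²]. Two bases give 18.6 Å and four give about 26 Å. Treat this as a guide, with no sharp cutoff.

2. Use thymidines, especially if you must keep a longer spacer. Stacked adenines seem to hold the junction beyond the linker's reach, whereas thymidines can loop out. At six bases, expect that choice to change the yield by tens of times. The explanation comes from yields and geometry, without structural confirmation.

3. Anneal 3.3 µM substrate with 1.25 equivalents each of splint and acceptor, then add 4 µM ligase for single-turnover conditions at 20°C. Make up buffer with at most 33 µM ATP. Supplied buffers usually contain far more, which strands the adenylated intermediate, probably because released ligase recharges before sealing.

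4. Take samples at intervals through six hours and again at 20 hours. On a denaturing gel, quantify substrate, product and adenylate, which runs about one nucleotide above substrate. Include a splint mismatched at the dC, which should usually give roughly 100-fold less product.

5. If adenylate accumulates, lower the ATP, check the pairing or incubate longer. If most substrate remains unreacted, suspect the spacer.

Expect most of the dC to ligate within six hours, but let your time course confirm it, because this guidance comes from one short model junction. Calibrate any other tethered base separately, as dA and dT can be much slower.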